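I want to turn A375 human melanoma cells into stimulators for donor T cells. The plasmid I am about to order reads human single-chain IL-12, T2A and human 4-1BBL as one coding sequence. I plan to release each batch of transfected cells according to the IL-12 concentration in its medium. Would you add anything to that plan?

Your 4-1BBL sits behind a secreted cytokine and T2A. In cultured B16-F10 mouse melanoma cells, mouse 4-1BBL in that position barely stains at the surface, despite good IL-12 secretion. Should the human protein behave likewise in A375, you would release batches lacking ligand.

Transfect your construct beside separate plasmids and a negative control at equal total DNA. At 48 hours, measure 4-1BBL by intact-cell flow cytometry and IL-12 by ELISA. If only ligand is lost, try it first and retest. If both are within about twofold of separate plasmids, proceed to T-cell testing.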